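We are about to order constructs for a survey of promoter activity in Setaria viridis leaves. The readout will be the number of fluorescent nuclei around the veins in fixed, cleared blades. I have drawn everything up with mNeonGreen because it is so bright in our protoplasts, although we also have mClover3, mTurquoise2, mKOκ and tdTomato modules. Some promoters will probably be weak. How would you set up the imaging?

Switch to tdTomato, mKOκ or mTurquoise2, and test it in cleared Setaria before building the whole set. Brightness in protoplasts does not tell you whether a protein will survive fixation and ClearSee, and a faded reporter would make an active promoter seem silent.

In rice blades, those three proteins hold up after 1.5 hours of fixation. mNeonGreen is poorly retained even with scraping or an overnight fix, so reserve it for live imaging. If you want green, use mClover3, but scrape the adaxial face two or three times with a razor and extend fixation to three hours. It needs both measures.

Put 5 mm pieces into fresh 4% formaldehyde with 0.1% Silwet L-77 at room temperature. Hold them under vacuum throughout, breaking and restoring it five times at the outset and every 15 minutes afterwards. Rinse twice in phosphate-buffered saline, then clear.

This guidance rests on limited observations in rice. Divide a positive Setaria leaf into live, freshly fixed and cleared portions, and confirm at equal depth and settings that faint nuclei remain visible.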